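Grafting attaches polymer chains to cellulose, for instance to make an oil absorbent. With dried, alkali-treated fiber, the reaction barely proceeds unless the fiber first spends a day swelling in water. Drying probably shuts the pores leading to the reactive sites.

In general, immersing a solid in a reagent does not guarantee that its interior is exposed, and opening it may have to be a separate step.

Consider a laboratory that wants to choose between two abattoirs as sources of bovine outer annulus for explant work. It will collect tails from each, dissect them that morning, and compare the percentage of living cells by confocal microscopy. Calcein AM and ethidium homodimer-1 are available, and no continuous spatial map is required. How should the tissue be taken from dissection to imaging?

Once again, a dissolved reagent must act within a fibrous solid, where sheltered targets yield no signal. The collagen layers take the place of the fiber, and living cells that of the hidden sites. Undercounting them could lead the laboratory to reject two good suppliers.

Which dye suffers, and what helps, must be learned from the tissue itself. Ethidium labels dead outer annulus cells, but calcein can miss live ones even in small fragments, probably because it enters poorly. Healthy tissue then appears about 3% viable, compared with about 90% after enzymatic loosening. Cut 3–5 mm pieces, incubate them in 1 mg/mL Collagenase P for 1 hour at 37°C, and only then stain for an hour. A dead control is blind to this error, so accompany it with a live control, dissected with minimal delay, for every region examined, and expect that to score above roughly 85%.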